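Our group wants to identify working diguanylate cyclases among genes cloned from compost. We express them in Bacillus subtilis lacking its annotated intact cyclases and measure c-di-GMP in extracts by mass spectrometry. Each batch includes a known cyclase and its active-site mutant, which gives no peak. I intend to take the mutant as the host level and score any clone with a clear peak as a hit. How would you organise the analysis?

A host stripped of its annotated cyclases can still contain c-di-GMP, and expressing a dead cyclase can hide that pool entirely. Under your rule, a compost gene that does nothing could score as a hit simply by leaving the host's pool alone.

Add the host with empty vector to every batch, along with wild type carrying that vector. Keep inducer, antibiotic and harvest stage the same, and normalise to biomass. Score clones by their excess over the empty-vector host across independent cultures. Then compare each hit with its own inactive variant to test dependence on catalysis.

The evidence for masking comes from a different bacterium, and results elsewhere are mixed, so check it by comparing your mutant with empty vector. If only the mutant is undetectable, the fold reduction is at least the empty-vector level divided by the detection limit.

Should the host show a peak, examine any cyclase pseudogenes, since a catalytic domain after a premature stop may still be translated. Expression shows whether a candidate can work, and deletion shows whether it contributes.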